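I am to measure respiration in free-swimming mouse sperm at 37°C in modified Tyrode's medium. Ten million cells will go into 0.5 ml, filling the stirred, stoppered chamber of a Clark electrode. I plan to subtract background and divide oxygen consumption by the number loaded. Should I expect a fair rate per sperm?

With unattached cells, I need to know how much of the suspension contributes to the reading. If an instrument isolates only a portion, dividing by all the cells credits that portion's activity to too many. In a Seahorse XFp, only 2 µl of a 200 µl well is read. Free-swimming sperm work there at about eight million per well, with mixing restoring oxygen, but must be normalized to the chamber's share of a post-run count.

That correction requires cells outside the measured volume, and I will have none. My stopper encloses the entire sample, so every sperm draws on the oxygen being monitored. I expect a fair estimate, and will divide by the full ten million as planned.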